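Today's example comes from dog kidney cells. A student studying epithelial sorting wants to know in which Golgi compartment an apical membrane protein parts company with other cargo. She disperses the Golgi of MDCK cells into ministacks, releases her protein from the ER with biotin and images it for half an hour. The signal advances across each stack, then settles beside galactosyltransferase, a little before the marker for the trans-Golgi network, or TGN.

The position of a fluorescent spot is an average over all the molecules inside it. Write that as Σfᵢxᵢ, fraction times position. Put one third at the cis face, zero, and two thirds in the TGN, one. You get 0.67, where none of those molecules is. While the ER keeps feeding the stack, her protein could thus accumulate in the TGN and appear to stop before it.

She should therefore image for at least an hour, until the ER has drained, and ask whether the remaining signal overtakes galactosyltransferase. She should also count immunogold particles at the half-hour point, compartment by compartment, in more than 15 oriented stacks. Electron microscopy can separate the two pools that light merges. Lastly, she should test a soluble reporter bearing a site for furin, a mainly TGN protease. Finding it mostly whole inside cells and entirely cleaved outside supports that route, provided the microscopy agrees.

Most of the evidence comes from HeLa, and other laboratories' findings vary. Run these checks before assuming that kidney cells behave alike.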